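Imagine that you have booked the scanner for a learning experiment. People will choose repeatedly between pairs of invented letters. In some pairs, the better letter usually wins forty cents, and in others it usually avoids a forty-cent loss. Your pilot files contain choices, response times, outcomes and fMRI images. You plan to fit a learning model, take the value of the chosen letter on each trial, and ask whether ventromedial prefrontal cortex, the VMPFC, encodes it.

As the chosen option's value rises, people grow more confident, and VMPFC activity follows confidence too. So your value regressor, Qc, can take credit for something you never measured. Accuracy and response times won't rescue you. People feel surer when winning than when avoiding losses, even when they perform equally well.

Above all, then, collect a rating on every trial. Show the letters for 1.5 to 3.5 seconds, and reveal the button mapping after a jittered delay. Between choice and feedback, ask how likely it is that they picked the better letter, from 50 to 100 percent. Randomise and record the cursor's start. To reward honesty, draw r between 50 and 100 percent on random trials. If the rating reaches r, pay a bonus for a correct choice. Otherwise, pay with probability r.

Next, give value a fair chance. Compare basic Q-learning with models using context-relative outcomes and separate learning rates for confirming and disconfirming feedback. The winner must reproduce the learning curves.

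Model cue, response, rating and feedback, modulating the last three by side, cursor displacement and prediction error. Establish the conventional effect by modulating the cue with Qc, unchosen value Qu and any context value.

Now comes the decisive model. Put Qc and confidence on one cue regressor, pooled across conditions, with serial orthogonalisation off. Z-score both within participant and run so that their coefficients are comparable. Doing that within conditions would erase the gain–loss difference. In an independent VMPFC mask, test each against zero and compare them with a paired t-test. Claim value coding beyond confidence only if Qc survives.

Finally, inspect their correlation, because heavy overlap blurs both estimates. Refit by condition, and see whether activity follows |Qc − Qu| and the previous rating, which both predict confidence.

If confidence wins, stay modest. Both signals may coexist, ratings may capture internal value better than your model does, and asking may change what VMPFC computes.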